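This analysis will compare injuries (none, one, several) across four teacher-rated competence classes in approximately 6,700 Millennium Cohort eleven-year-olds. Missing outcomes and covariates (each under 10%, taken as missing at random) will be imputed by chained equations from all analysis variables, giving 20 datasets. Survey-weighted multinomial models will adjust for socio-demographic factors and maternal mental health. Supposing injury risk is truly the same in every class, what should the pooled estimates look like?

The main question is whether imputed values could manufacture an association. Chained equations draw them from relationships in the observed data, with added uncertainty. Because competence class and injuries are both in the imputation model, an absent relationship is carried through as absent, apart from sampling noise. With under 10% missing per variable, and missingness at random, the imputations would have to be badly wrong in a class-specific way to move the estimates much. Rubin's rules account for the uncertainty from filling them in, and 20 datasets are adequate.

A smaller concern is a mismatch between unweighted imputation and weighted analysis. Including the weights and design strata in the imputation is sensible, but any bias from omitting them would act through the small imputed fraction and should be slight.

The pooled relative risk ratios should therefore lie near 1 for both one injury and several injuries versus none, with no systematic gradient across classes. Each 95% interval should include 1 about 95% of the time. Estimates will scatter most, with the widest intervals, for several injuries in the smallest class. Among the six contrasts, one may occasionally exclude 1 by chance, while the joint test of class should usually be non-significant.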